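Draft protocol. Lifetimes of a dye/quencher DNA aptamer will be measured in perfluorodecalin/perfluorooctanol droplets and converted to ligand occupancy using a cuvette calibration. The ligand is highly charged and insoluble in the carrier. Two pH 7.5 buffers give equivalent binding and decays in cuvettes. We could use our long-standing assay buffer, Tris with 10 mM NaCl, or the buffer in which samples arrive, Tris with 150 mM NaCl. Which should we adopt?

Comments. Loss of ligand into the oil is the usual fear, but this one doesn't dissolve there.

Notice instead that the buffers were judged equivalent in a vessel quite unlike the one you'll use. Two solutions can perform identically in bulk and diverge once they are dispersed, because each now meets an extensive boundary.

A fluorescein/dabcyl DNA hairpin behaves that way in this carrier. Its decay ignores salt in a cuvette, yet is distorted in low-salt droplets and recovers at 150 mM NaCl. The interface is probably involved. Your aptamer may or may not follow suit, but if it does, the 10 mM buffer would turn a distorted decay into a false occupancy, which could be high or low. The sample buffer is the better starting point, subject to this check.

1. Use the 150 mM NaCl buffer in every aqueous stream and for the calibration.
2. Measure free and ligand-saturated aptamer in droplets and cuvettes. Individual lifetimes and amplitudes should agree.
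3. If they don't, raise the salt in both formats, confirming that the ligand still binds.
4. If salt fails, try a surfactant that passivates the interface better, and repeat the comparison.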